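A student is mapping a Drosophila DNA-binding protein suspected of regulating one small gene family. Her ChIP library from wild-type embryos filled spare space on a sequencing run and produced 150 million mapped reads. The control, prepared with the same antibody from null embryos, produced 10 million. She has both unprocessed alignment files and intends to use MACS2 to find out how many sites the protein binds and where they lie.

Question 1. Which reads should she give MACS2, and why?

She should supply several random ChIP subsets close to the control's depth. With few sites and a fifteenfold excess of ChIP reads, using everything can cost about half the peaks, because the program's scaling is no substitute for subsampling.

A target of 15 million reads is 1.5 times her control, giving a fraction of 15/150 = 0.1. Before duplicate removal, she runs `samtools view -b -s 1.1` and repeats it with seeds 2 to 5 in front of the decimal point. She calls each of these pseudo-replicates against the null at q = 0.05. She also calls the full library, setting that list aside if it is shorter.

Question 2. How can she tell whether a short list merely reflects a strict threshold?

She loosens the threshold and lets reproducibility filter the noise. Having obtained fragment length L from strand cross-correlation, she reruns each subset with `-p 0.001 --scale-to large --nomodel --extsize L`, expecting hundreds of candidates or more. She applies irreproducible discovery rate (IDR) analysis to all ten pairs and keeps peaks that consistently pass 0.01. A match with the default subset calls suggests that the threshold was not limiting. A mismatch means she should explore other depths for a stable list. She also examines both tracks across the gene family and reports any weak sites found by eye separately.

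Question 3. What remains uncertain?

An artifact in her library can recur in every subset, so the sites need a fresh biological replicate or ChIP-qPCR against the null. The procedure itself rests on thin evidence, from a single factor and early MACS2 software. Capping of peak signal by duplicate removal is only a possible explanation. Her own comparison of full and subset calls shows whether the loss affects her experiment.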